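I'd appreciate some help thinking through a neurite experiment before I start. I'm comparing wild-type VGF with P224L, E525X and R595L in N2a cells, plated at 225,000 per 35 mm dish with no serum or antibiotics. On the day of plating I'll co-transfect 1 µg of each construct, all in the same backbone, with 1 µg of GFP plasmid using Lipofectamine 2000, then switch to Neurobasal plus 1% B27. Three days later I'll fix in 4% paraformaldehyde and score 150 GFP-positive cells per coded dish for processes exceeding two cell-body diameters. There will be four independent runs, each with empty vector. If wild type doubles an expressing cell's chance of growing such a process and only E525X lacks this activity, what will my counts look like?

Your counts will depend on the baseline rate of outgrowth and on how many scored cells express the construct. N2a cells extend some processes without serum, so the empty-vector dishes will have a real background, which you will measure in each run.

Transfection efficiency will vary between dishes, and that would matter if you scored all cells. Because you score a fixed 150 GFP-positive cells, a poorly transfected dish mainly means searching more fields. Plasmids mixed in the same lipid complexes usually enter cells together, so most green cells should also carry the VGF construct. To mimic a loss of activity, E525X would have to be missing from most green cells in all four runs, which is implausible with the same backbone and DNA amounts. The few cells carrying only GFP will just pull the observed effect slightly below twofold.

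For a rough illustration, suppose the baseline is 20%. Full doubling would give 60 positive cells out of 150, and co-expression in roughly 80 to 90% of green cells would give about 54 to 57.

| Construct | Approximate cells with a long process, out of 150 |
|---|---|
| Empty vector | 30 |
| Wild type | 55 to 60 |
| P224L | 55 to 60 |
| R595L | 55 to 60 |
| E525X | 30 |

Sampling alone will give a standard deviation of about five or six cells per dish, with some further variation between runs. Compare each construct with the controls from its own run, using the four runs as your replicates. At this baseline, a gap of 25 to 30 cells should be clear.

You should see two groups, with wild type, P224L and R595L at close to twice the empty-vector count, and E525X at about the empty-vector level.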